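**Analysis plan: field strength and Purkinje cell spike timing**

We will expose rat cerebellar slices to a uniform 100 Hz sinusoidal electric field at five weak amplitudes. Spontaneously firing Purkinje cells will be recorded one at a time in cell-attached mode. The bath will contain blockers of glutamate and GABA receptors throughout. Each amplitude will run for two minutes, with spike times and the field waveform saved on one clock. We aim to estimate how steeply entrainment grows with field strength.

The standard measure is the phase-locking value, PLV = |mean(exp(iθ))| over spike phases θ, and its weakness is that two peaks half a cycle apart cancel. That matters downstream of the folded cerebellar cortex, where a neuron can pool signals from differently oriented cells excited on opposite half-cycles. Such recordings need scoring on doubled phases as well.

Here, however, synaptic input is blocked, and each spike train comes from one Purkinje cell with one orientation. A weak field depolarizes its soma during one half-cycle and hyperpolarizes it during the other, giving a single preferred phase. We will therefore use ordinary PLV.

After removing the stimulus artifact and viewing the phase histograms as routine quality control, we will calculate PLV separately for each cell and amplitude. We will assess locking with the Rayleigh test, allowing for the five amplitudes. Because regular firing makes spikes dependent, we will verify chance levels using cycle lengths unrelated to the stimulus. Finally, we will fit PLV against field strength, with cells nested within animals.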